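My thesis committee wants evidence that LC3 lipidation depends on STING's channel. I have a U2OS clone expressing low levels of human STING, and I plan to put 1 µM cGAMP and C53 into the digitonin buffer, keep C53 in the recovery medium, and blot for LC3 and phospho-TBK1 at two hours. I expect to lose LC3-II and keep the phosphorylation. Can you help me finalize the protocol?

Leave C53 out of both solutions. Early exposure can arrest STING before the Golgi, in puncta that activate TBK1, giving your expected blot whether or not lipidation needs the channel.

Permeabilize with cGAMP for 5–10 minutes and restore plain medium. Introduce C53 once STING peaks at the Golgi, ahead of LC3 puncta. Expect about 30 minutes, but establish this with GM130 staining. Keep your two-hour harvest, and show the committee confocal images of STING reaching and clearing the Golgi. Evidence for the arrest is mixed across labs, so test your original schedule alongside.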